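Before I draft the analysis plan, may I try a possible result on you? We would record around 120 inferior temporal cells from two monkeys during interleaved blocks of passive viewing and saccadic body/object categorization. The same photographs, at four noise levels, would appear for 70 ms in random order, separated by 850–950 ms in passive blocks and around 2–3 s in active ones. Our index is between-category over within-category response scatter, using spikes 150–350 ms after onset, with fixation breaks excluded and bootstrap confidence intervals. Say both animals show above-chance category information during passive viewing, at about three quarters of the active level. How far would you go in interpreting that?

Your index measures how far apart the categories sit relative to their internal scatter, so an above-chance value means the population distinguishes them in that condition. I do wonder about the faster passive presentation, since adaptation could weaken responses. But 70 ms images nearly a second apart should adapt cells only modestly, and with random ordering that wouldn't manufacture category information. If anything, it would slightly understate the passive share.

So I'd say with confidence that, in these trained monkeys, inferior temporal cortex carries substantial body/object information without any categorization being required, and that separation is somewhat stronger in active blocks. Report the three-quarters ratio with its interval for each animal.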